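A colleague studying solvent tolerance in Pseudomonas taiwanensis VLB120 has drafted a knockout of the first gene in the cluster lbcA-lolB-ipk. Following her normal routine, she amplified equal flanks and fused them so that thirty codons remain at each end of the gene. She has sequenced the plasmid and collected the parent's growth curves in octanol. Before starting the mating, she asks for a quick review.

An unmarked in-frame deletion is the standard design, but protecting the reading frame does not guarantee downstream transcription. Her sixty retained codons may preserve neither an internal promoter nor transcript stability. Since lolB and ipk are essential, a shortfall would kill the very cells she wants.

I would change the construct now. At the corresponding P. aeruginosa locus, the recoverable allele is a gentamicin cassette pointing with the operon, rather than a reversed cassette or an in-frame deletion. That evidence is thin, and rescue by the cassette's promoter is only a proposed explanation, but shared gene order makes it her best guide.

She should insert aacC1 and its promoter between her existing flanks, directed toward lolB, without a terminator and without disturbing lolB's translation start signals. She should then counterselect with gentamicin present, confirm the absence of backbone and intact lbcA, and keep the marker permanently.

Envelope genes can themselves affect solvent tolerance, so she also needs downstream transcript measurements and complementation with lbcA alone.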